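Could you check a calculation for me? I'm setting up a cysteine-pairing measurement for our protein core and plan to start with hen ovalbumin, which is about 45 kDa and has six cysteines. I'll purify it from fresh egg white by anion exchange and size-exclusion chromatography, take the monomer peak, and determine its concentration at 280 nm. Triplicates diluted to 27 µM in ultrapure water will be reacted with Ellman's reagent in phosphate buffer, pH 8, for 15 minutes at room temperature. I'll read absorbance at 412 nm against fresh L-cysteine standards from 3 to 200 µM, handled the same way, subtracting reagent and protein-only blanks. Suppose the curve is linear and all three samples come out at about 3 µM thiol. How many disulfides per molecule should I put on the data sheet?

The arithmetic gives 3/27, or about 0.1 thiol per molecule. Subtracting that from six cysteines and halving would suggest three disulfides, but this assumes that every unpaired cysteine can reach the reagent.

In folded ovalbumin, that assumption fails. The protein has four free cysteines buried in its interior, and they barely react with Ellman's reagent under native conditions. Nothing in your purification, dilution in water or 15 minutes at pH 8 will unfold it. A reading near your lowest standard is therefore what you should expect, with the trace of signal plausibly coming from a little unfolded protein. The linear curve and matching triplicates cannot reveal the problem, because free cysteine in the standards is fully accessible.

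Repeat the assay in about 6 M guanidinium chloride at pH 8, with 1 mM EDTA and no reducing agent. Prepare standards and blanks in the same medium, and have the reagent present as the protein unfolds to limit thiol oxidation. At 27 µM protein, you should find close to 108 µM thiol, which is within your standard range and gives (6 − 4)/2 = 1 disulfide.

Record the present result only as about 0.1 accessible thiol per native molecule. The correct entry for ovalbumin is one disulfide and four free thiols, marked as the known value until your denaturing run confirms it.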